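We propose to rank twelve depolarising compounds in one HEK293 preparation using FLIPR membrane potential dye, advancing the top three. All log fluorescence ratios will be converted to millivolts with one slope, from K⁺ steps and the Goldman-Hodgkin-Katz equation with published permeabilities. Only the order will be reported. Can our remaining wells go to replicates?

Review: Borrowed constants set this scale, and a fit passes any error in fixed inputs to its free ones. Similarly, brain spectra fitted without a macromolecule component probably credit the transmitter GABA with too much signal. Here, overstated Na⁺ permeability would inflate the dye's apparent charge from a magnitude near 0.7 to perhaps 1 or more, understating responses. A Nernst fit can overstate them instead when K⁺ doesn't dominate.

To mislead, however, either error needs a decision that depends on the scale. You want only an order, and multiplying every response and its scatter by one positive factor changes neither ranks nor their certainty. Keep the calibration, and divide the remaining wells equally among the compounds.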